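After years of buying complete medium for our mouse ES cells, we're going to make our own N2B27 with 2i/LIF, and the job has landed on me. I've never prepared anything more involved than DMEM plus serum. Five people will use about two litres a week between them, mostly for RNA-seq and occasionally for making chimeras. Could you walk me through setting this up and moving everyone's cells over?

Use bought supplements, and it's just sterile mixing.

1. Per litre, combine 485 ml each of DMEM/F12 and Neurobasal, 5 ml N2 and 10 ml B27, with glutamine to 2 mM and 2-mercaptoethanol to 0.1 mM.
2. Freeze single-use 10 mM inhibitor aliquots in DMSO. Per litre, add 100 µl PD0325901 (1 µM), 300 µl CHIR99021 (3 µM) and LIF to 1,000 U/ml.
3. Make one shared batch weekly, refrigerate it in the dark and record suppliers and lots.
4. Freeze everyone's cells, then compare both media on one line for three passages, checking growth, morphology, Nanog and chromosome counts.
5. Switch everyone between experiments, never within an RNA-seq series. Keep bought medium for chimeras until yours passes.

Reserve a good B27 lot, since lots vary, and match your old medium's vitamin A content. For chimera work, repeat the chromosome comparison before changing CHIR99021 supplier. Some preparations can increase aneuploidy in healthy-looking rat ES cells, though this may not apply to mouse.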